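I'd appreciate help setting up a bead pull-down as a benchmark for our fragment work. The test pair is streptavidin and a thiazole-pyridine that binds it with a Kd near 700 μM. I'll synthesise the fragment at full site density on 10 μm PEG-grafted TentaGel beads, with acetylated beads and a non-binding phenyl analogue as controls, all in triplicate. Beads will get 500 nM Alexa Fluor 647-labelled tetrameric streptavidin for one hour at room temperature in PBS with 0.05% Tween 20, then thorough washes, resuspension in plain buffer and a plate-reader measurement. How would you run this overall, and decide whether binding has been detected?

Run it as planned, and call binding detected if the fragment beads are clearly and reproducibly brighter than both controls. I would expect them to be.

Swell equal portions of beads in PBS with Tween, block with BSA, and incubate with the streptavidin for the hour, mixing gently in the dark. Give every sample the same three or four washes, resuspend in equal volumes, and read in a black plate at about 650 nm excitation and 670 nm emission once the beads have settled. Include each bead type without protein to subtract autofluorescence. A reasonable threshold to set beforehand is three times the brighter control, with a difference well beyond the scatter of the triplicates. Loss of signal when the streptavidin is preincubated with excess biotin would confirm binding at the biotin pocket.

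A Kd of 700 μM might suggest that the protein would fall off in plain buffer before you read it, since a single contact probably lasts well under a second. However, fully loaded TentaGel presents roughly tens of millimolar fragment on flexible PEG chains, far above that Kd. Each tetramer can hold several fragments at once, and a site that lets go is quickly reoccupied, so escape from the bead is slow. Any protein released after the final resuspension also remains in the well being measured. Ordinary washing and reading times should therefore leave you a clear signal.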